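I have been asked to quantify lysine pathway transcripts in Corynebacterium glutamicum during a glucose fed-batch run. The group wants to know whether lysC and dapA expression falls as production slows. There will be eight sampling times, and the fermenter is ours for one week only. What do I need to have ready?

I should pilot lysozyme digestion with RNA Solo columns on flask cultures before our week begins. My instinct would be steel beads, but those mostly fail in Rhodococcus and Gordonia, where the enzyme and column nearly always give ribosomal bands. My organism shares their mycolic acid envelope, which justifies a trial without telling me its outcome.

I'll grow three separate cultures in production medium and take 10 mg of wet cells from each. Each pellet gets 100 µL of 40 mg/mL lysozyme, sixty minutes at 37 °C, and then the column. With no oil in the feed, I'll omit SDS. I won't economize by substituting TRIzol LS, since that pairing fails in one or more strains of those relatives.

I need enough RNA for all my assays and a 23S:16S ratio above 1 on the gel. The real samples will also need individual gel checks, DNase and reactions without reverse transcriptase.

If all three pilot pellets meet that standard, I'll use the recipe for all eight sampling times.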